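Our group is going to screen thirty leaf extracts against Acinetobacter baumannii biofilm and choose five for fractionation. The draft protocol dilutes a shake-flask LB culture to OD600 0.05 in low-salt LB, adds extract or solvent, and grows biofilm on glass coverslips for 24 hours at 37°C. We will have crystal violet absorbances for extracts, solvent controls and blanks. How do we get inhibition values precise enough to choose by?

Grow every starter unshaken, for 24 hours at 37°C, before diluting it. The reasoning runs as follows.

With blank-corrected readings T for extract and U for solvent, inhibition is 100 × (1 − T/U). An error e in T shifts the answer by 100e/U percentage points, so a larger U shrinks that error's influence. Static starters make U much larger than shaken starters do, even at identical OD. Taking T and U from different starter conditions would fold that difference into the apparent inhibition. Therefore, rank each extract against solvent controls from the same static starter.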